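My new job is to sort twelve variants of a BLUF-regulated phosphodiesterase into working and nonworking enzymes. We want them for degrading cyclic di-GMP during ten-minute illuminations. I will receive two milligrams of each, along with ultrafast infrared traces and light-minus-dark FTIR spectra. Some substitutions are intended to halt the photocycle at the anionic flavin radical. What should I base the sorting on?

The spectra would be convenient, but neither counts how many molecules are active. One gives the outcome of a single kick, and the other gives the gap between two conditions. If a state lasts long enough, repeated kicks can populate it even when nearly every kick fails. And a gap can be small because the starting level is high.

For my proteins, ten minutes offers a great many excitations, so a lit state lasting seconds could build up without ever appearing in the ultrafast traces. Any enzyme already in its active shape before illumination would drop out of the FTIR. I would see two negatives, feel reassured by their agreement, and throw away something useful.

In a BLUF cyclase, apparent arrest at the anionic radical plus weak FTIR can coexist with roughly normal catalytic efficiency. The evidence is narrow and both explanations are tentative, so for a phosphodiesterase I have only a suspicion, which turnover will settle.

I will therefore measure cyclic di-GMP hydrolysis for all twelve under the intended lamp, varying substrate to obtain kcat, KM and their ratio. Dark reactions will run alongside, reported as absolute rates against wild type. I will also take visible spectra in darkness and during illumination, noting even a slight red shift as encouraging. Nothing goes on the nonworking list until it has failed the enzyme assay.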